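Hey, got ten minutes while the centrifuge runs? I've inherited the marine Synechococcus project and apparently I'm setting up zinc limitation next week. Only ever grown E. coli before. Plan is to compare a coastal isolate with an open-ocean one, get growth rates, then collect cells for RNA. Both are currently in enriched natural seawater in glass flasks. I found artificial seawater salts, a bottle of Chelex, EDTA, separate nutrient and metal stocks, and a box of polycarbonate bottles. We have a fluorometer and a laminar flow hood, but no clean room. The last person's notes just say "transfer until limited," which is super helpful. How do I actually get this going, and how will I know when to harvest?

Use EDTA-buffered artificial seawater with and without zinc. Your hood should suffice, but allow several weeks.

1. Soak bottles overnight in 10% HCl and rinse with ultrapure water.
2. Chelex the seawater and macronutrients, then microwave-sterilize. Add filtered vitamins, 100 µM EDTA and Aquil-level metals, with zero or 80 nM zinc. Equilibrate overnight.
3. Keep cobalt constant, since it can mask zinc limitation but is often essential.
4. Acclimate both strains in replete medium at their usual light and temperature, keeping backups, then split into triplicates.
5. Read fluorescence at the same time daily, transferring during exponential growth.
6. Once growth stays consistently slower for three transfers and zinc rescues a subsample, filter mid-exponential cells at matching times of day and flash-freeze.

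Some Synechococcus barely need zinc, so if nothing slows, lower cobalt in both treatments.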